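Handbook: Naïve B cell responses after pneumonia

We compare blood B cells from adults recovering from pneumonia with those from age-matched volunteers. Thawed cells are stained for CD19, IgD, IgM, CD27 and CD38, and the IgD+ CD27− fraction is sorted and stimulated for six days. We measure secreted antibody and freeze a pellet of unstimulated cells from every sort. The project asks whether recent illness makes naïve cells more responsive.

Most people would first rerun the sorted tube to check purity. That cannot verify identity, because memory cells that passed the gate will pass again.

1. Sequence receptors from every donor's pellet. Naïve cells should be essentially unmutated IgM/IgD cells, and isotype alone misses unswitched memory.
2. Count mutations per sequence. One or two do not establish contamination, whereas memory cells often carry ten or more.
3. Compare memory-like fractions between groups, because extra memory cells in patients could mimic greater responsiveness. If the fractions differ, include them in a sensitivity analysis or confirm the finding in single cells.
4. Consider tighter gates only if contamination is demonstrated. Keep CD20-low/mid, CD24-low/mid, CD21-mid events, and pilot the yield in both groups, because many cells are lost.
5. Repeat the comparison after tightening. These gates have only computational support and do not remove disease confounding.

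Rely on your own sequences, since results vary between labs. Computational CITE-seq gating suggests nearly a third memory cells, while healthy fluorescence sorts appear much cleaner, for unknown reasons.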